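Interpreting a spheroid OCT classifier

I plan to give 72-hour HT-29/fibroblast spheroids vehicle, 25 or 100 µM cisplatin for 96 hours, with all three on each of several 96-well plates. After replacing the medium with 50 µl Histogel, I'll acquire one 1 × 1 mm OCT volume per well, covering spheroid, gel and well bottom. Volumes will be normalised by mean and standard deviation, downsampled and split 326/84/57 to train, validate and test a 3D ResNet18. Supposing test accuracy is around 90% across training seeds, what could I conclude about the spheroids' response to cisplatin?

A spheroid roughly 400 to 500 µm across occupies about 0.03 to 0.07 mm³, only several percent of a volume around a millimetre deep. Most voxels are therefore background, which the network could exploit. To reach 90% against a chance level of about 33%, however, that background would have to track dose closely.

There is little to make it do so. Cisplatin at 100 µM is about 30 µg/ml, or 0.003% by mass, which is optically negligible even before the medium is replaced. Every plate carries all three groups, so gel batch and plate-level instrument drift are shared. Dose-ordered pipetting or scanning could leave a trace, but it would have to recur consistently across plates and survive downsampling, which averages away fine noise. Shed debris and normalisation could carry dose information into the background, but both would mainly reflect changes in the spheroid itself.

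The competing biological signal is large. Cisplatin penetrates a spheroid within hours, and 96 hours at these doses allows several missed divisions and substantial death. Even a 20% reduction in diameter halves the volume. A change of that order, roughly 100 µm, comfortably survives downsampling, as would marked loosening or altered scattering. This is a much likelier basis for classification than gel texture.

The test set gives about 51 correct calls out of 57, with a rough 95% interval of 80 to 95%. Repeated seeds do not narrow that interval, but it lies far above both chance and the roughly 67% attainable by separating only treated from untreated.

The reasonable conclusion is that cisplatin produces OCT-visible structural changes that distinguish vehicle, 25 and 100 µM in these spheroids. Accuracy alone does not measure killing or identify the changed feature, which may simply be size. A volume-only classifier and a matched viability assay would address those further questions.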